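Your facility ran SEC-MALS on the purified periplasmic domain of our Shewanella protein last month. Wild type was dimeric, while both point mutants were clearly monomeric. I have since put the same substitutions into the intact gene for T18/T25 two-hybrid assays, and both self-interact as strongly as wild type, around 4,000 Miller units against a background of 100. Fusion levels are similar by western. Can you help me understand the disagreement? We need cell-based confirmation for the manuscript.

Both results are probably right. SEC-MALS tested a free domain, diluted on the column, whereas full-length fusions can stay strongly positive despite a damaged periplasmic interface.

I would repeat the two-hybrid with the whole periplasmic domain alone, without the membrane anchor or a signal peptide, so that it stays in the cytoplasm. Fuse T18 and T25 to its N-terminus and put each substitution in both fusions. Check that wild type is well above empty vectors, and blot any mutant that drops. If the domain needs disulfides or periplasmic cofactors, or wild type gives no signal, go straight to cross-linking.

Removing the anchor addresses three possible explanations.

1. The mutations weaken dimerization, but not enough to register. Tethering can sustain a much weaker dimer, and the two-hybrid response saturates, helped by multicopy expression and cAMP feedback. To sensitize the full-length assay, combine the substitutions, move both fusions to low-copy vectors, and compare 0, 10, 50 and 500 µM IPTG at early time points.

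2. Something else holds the fusions together. A transmembrane helix, cytoplasmic domain or bridging E. coli protein could maintain the signal even with the periplasmic interface broken. A periplasmic deletion that still self-interacts above the membrane baseline would implicate another region.

3. The signal reflects membrane crowding. Soluble T18 and T25 controls miss this, so use an unrelated membrane protein of similar abundance as your full-length baseline.

For the manuscript, I would add disulfide cross-linking in Shewanella at near-native expression, because it reports on this particular interface in the intact protein. Choose three or four positions close to their counterparts in the dimer model, with beta carbons about 4 to 6 Å apart, and introduce single cysteines. Find one that preserves function and cross-links, adding copper phenanthroline if needed, then introduce your substitutions. Block free thiols with 10 to 20 mM N-ethylmaleimide before lysis, compare nonreducing and reducing westerns, and include a cysteine away from the interface as a control.

Less cross-linking at equal protein levels would confirm a weakened or altered interface, even with the full-length two-hybrid unchanged. If it persists, limit your claim to dimerization of the isolated domain.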